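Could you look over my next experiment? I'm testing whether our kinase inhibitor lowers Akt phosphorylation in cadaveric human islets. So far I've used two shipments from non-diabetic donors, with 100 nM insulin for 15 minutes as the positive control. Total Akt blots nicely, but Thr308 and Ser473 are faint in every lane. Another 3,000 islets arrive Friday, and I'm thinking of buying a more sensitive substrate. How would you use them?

First, change your positive control to IGF-1 together with MSDC-0160, a sensitizer that reduces mTOR activity. Shipped islets are commonly hormone resistant regardless of diabetes status, partly because overactive mTOR/S6K1 suppresses IRS signaling. Neither brighter substrate nor additional insulin removes that brake.

1. On Friday, put the islets into CMRL-1066 with 10% serum and roughly 5 mM glucose overnight.
2. On Saturday, allocate 150 per 1 mL to vehicle, IGF-1 (100 ng/mL), MSDC-0160 (10, 20 and 50 µM), and each combination. Incubate for 90 minutes at 37°C.
3. Wash on ice and sonicate in buffer containing phosphatase and protease inhibitors.
4. Normalize both sites to total Akt, then to vehicle. Choose the smallest dose whose combination clearly exceeds vehicle and IGF-1, and look for reduced phospho-S6/total S6.
5. Test your inhibitor against that recovered response, alongside LY294002 pretreatment, which should erase it.

This approach has limited backing and experience varies between groups, so confirm it in your donors. Also try briefly pulsing starved islets with IGF-1. If that succeeds repeatedly, use it instead.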